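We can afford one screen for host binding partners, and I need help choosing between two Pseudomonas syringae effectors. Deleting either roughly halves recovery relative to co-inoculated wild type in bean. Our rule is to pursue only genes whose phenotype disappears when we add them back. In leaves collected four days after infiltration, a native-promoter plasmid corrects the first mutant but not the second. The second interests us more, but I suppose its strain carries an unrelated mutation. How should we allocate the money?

Hold the decision until you have later harvests. Your rule could discard a sound candidate, because plasmid rescue of a mild defect may be invisible on day 4, absent or incomplete on day 7, and apparently complete by day 14.

Repeat the competitions with enough plants to reach the late, symptomatic plateau, and commit to that harvest as the basis for funding. At 5 × 10⁴ CFU/ml in bean, start with days 4, 7 and 14. Few effectors have been examined this way, so check the schedule against your wild-type growth curve.

Mix each mutant and each complemented strain separately 1:1 with wild type. Collect at least three replicates per date in each of three experiments, including empty-vector controls and plasmid retention checks. Divide each leaf's test/wild-type ratio by the starting ratio, and analyze the logs with confidence intervals.

The second effector meets your rule if its complemented strain significantly outperforms the still-attenuated mutant and closely matches wild type. In that case, choose on scientific interest. If late rescue is missing, test the construct's fitness cost and try a chromosomal copy before blaming another mutation.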